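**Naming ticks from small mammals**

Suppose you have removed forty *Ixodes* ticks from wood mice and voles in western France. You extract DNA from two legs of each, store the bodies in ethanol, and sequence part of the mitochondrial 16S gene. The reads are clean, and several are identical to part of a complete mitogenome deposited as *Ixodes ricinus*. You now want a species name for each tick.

Even a perfect mitogenome match only repeats the depositor's label. The 16S region of JN248424.2, labelled *I. ricinus*, matches *I. acuminatus*, and no identity cutoff removes such a hit.

Before accepting the name, list the ticks plausible on these rodents and check that each has 16S references, because an absent species cannot offer a competing hit. Align your exact amplicon with several independently identified specimens per species, and build a bootstrapped maximum-likelihood tree. Trust the record only if it clusters with its named species. Keep identifications provisional until morphology and COI agree.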